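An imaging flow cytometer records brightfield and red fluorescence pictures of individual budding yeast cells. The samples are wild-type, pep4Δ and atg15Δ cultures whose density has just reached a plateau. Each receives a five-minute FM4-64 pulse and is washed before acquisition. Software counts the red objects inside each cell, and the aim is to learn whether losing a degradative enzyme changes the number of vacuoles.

Begin with where the fluorescence comes from. At time t after washing, the dye in a cell is divided among the surface, endosomes and vacuole, with fractions S(t) + E(t) + V(t) = 1. The software detects any labelled compartment, so:

Red objects = labelled vacuoles + resolvable compartments holding dye in transit.

The count represents vacuoles only when V is near 1. The wait required depends on transport speed. About 0.5 hours serves in log phase, but early stationary wild type needs about 3 hours. Transport in pep4Δ and atg15Δ is slower again and often unfinished by then. A shared t therefore leaves a larger second term in the mutants, imitating fragmentation.

It follows that t must be chosen per strain. Sample chases in spent medium at 3, 4 and 5 hours, score rims against surface or punctate signal, and take the earliest time at which rims reliably match brightfield. Offset the pulses so that culture ages match at acquisition, and run wild type at the longest chase too. The evidence is qualitative, and extra time may not suffice. If it does not, identify vacuoles independently and report the incompletely labelled fraction.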